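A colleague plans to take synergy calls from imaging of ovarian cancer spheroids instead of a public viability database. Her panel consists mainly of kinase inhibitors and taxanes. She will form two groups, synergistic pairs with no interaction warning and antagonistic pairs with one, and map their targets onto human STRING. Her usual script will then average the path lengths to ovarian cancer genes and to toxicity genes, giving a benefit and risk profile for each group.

Replace the path averages with propagation followed by enrichment. Imaging changes where the synergy labels come from, but the network calculation still receives the same kinds of drugs and groups. In most cancers, it puts the synergistic, warning-free pairs closer to toxicity genes as well as to disease genes. Her profile would probably make the group without warnings look the riskier one.

She should retain STRING edges above 400 and start a random walk from each pair's combined targets, with restart probability 0.5. After removing the targets, she should sort the probabilities and cut at the point farthest from the line between the curve's ends. Genes above the cut go into positive-tailed, preranked enrichment against separate disease and toxicity sets of 5–500 genes.

Normalized scores mostly run higher for the synergistic group on disease sets, and for the warned group on general toxicity and liver injury. Heart and nerve toxicity scores stay higher in the synergistic group.

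She should therefore test both directions, present the result as a comparison of groups, and take any lasting heart or nerve signal to measured toxicity data.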